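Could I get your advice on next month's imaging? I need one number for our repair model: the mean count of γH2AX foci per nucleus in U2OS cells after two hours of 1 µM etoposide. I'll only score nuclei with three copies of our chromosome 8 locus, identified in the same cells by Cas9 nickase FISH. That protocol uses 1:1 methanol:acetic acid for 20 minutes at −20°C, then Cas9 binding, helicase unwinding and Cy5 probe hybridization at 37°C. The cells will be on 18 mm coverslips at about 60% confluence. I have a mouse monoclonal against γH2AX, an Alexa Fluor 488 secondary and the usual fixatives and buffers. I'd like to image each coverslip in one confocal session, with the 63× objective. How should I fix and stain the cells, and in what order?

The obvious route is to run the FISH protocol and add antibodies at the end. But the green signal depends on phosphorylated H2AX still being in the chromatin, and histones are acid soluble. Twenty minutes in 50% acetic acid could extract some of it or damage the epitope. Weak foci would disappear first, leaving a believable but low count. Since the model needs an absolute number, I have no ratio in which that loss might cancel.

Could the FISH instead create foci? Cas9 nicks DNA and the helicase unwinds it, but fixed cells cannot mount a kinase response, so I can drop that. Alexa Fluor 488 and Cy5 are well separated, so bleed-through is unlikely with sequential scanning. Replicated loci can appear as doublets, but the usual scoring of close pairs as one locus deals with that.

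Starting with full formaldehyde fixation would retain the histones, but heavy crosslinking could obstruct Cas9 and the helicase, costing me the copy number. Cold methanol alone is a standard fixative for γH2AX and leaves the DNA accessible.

That suggests methanol, then antibodies, then acid. The weak link is whether bound antibodies stay put, and a pair of treated coverslips can test it. I can stain both after methanol, take only one through the acid and FISH, and compare mean counts across all nuclei. Crosslinking would be worth its risk to the copy number call only if that comparison showed a loss.

Nothing in the stated conditions predicts the outcome. What limited experimental evidence suggests, rather than any argument, is that a finished stain usually keeps about the same number of foci without a crosslinker, even though they may be less distinct against the background. Labs disagree about how dependable this is, so I would run that pair before next month and require the counts to match.

My protocol would be five minutes in methanol at −20°C straight after etoposide, PBS washes, a 1% BSA block, primary overnight at 4°C and Alexa Fluor 488 secondary for an hour at room temperature. I would go from the washes directly into fresh 1:1 methanol:acetic acid for 20 minutes at −20°C, wash three times, and carry out the Cas9, helicase and probe steps. After counterstaining, one session of whole-nucleus z-stacks gives both the foci and the locus count.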